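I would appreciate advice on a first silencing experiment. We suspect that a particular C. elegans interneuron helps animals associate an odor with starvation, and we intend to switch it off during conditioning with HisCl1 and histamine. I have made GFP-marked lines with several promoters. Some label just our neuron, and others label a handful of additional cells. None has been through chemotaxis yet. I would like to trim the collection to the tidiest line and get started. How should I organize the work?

Hold on to the untidy lines. Silencing your neuron alone may leave learning intact, probably through compensation by other cells, and you could wrongly abandon it.

Score expression cell by cell, and choose a broader line that reliably includes your neuron. Test it beside the narrow ones, crossing odor exposure with 10 mM histamine and washing before the assay. Look for an odor-by-histamine interaction, with normal drug-free learning and normal attraction after histamine alone.

The most informative experiment follows if the broader line fails to learn. Pick a second promoter that overlaps it in your candidate, and use that to express sense and antisense HisCl1 RNA from equally concentrated plasmids. Your neuron should now stay active while the rest are silenced. If learning recovers, it is implicated. Check for RNA spread by targeting GFP with the same promoter.

Credit the defect to a circuit containing your neuron. Support for this strategy comes mainly from AIA, and weak silencing can mimic redundancy. Should independent narrow lines already block learning, you can usually skip the knockdown.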